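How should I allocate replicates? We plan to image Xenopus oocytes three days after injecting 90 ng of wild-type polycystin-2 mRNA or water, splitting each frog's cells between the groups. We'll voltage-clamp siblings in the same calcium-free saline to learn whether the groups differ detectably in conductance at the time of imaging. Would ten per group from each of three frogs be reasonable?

Variation between frogs would be most people's concern, but each frog supplies both groups. More interesting is the single early measurement, which cannot distinguish "not yet" from "never". Leaves engineered to make the bioplastic PHB can likewise seem unproductive when harvested on a fluorescent reporter's schedule, probably because polymer builds up slowly.

Expect a delay here too. At 90 ng, wild-type polycystin-2 current is undetectable on days 3–5 and measurable on day 7. Anyone asking whether it conducts should wait, rather than substitute the active F604P mutant, which can respond oppositely to polycystin-1.

But a delay misleads only when you infer eventual capacity. You want conductance at the time of imaging, and current appearing four days later cannot change that answer. Your allocation is reasonable. Record on day 3, alternate the groups, and compare them within each frog.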